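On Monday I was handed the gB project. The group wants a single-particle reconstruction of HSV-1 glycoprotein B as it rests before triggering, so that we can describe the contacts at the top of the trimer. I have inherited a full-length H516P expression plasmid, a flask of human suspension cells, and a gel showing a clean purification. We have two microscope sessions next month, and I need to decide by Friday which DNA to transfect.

Using the inherited plasmid would be quickest, but what does that proline select for? It breaks the central helix, which is straight after fusion and also straight in the closed state I want. Only the primed intermediate has a kink there, near residue 511. H516P probably penalizes both end states, so I would get an open apex, missing the very contacts I am meant to describe.

Do I need a stabilizer at all? Gently extracted wild type should be roughly four-fifths closed, which is plenty. I will order residues 31–904 behind a signal peptide and an N-terminal affinity tag, express it in our cells, and extract in DDM/CHS at pH 8.

I must resist trimming it. The membrane-proximal region holds the fusion loops, and the tethering helix around residues 90–105 ties neighboring protomers together. If I disturb that tether, I should expect postfusion protein.

In case we later need uniform particles, I will also order S392C/A527C on a background with no added proline. Those positions are neighbors when the trimer is closed and move apart as it opens, so the disulfide pins domain II in its closed position. Q532C would be the wrong partner, because it lies where the loop travels during opening. Even the right link distorts the loop carrying 392, so native detail will come from wild type.

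During processing, I will subclassify everything prefusion-like in 3D and count each state. Straight, bundled helices under a sealed apex mean closed. A cracked top, kinked helix tips and weaker tether density mean primed.

Any mutant gets compared structurally with wild type, preferably an existing virion-derived map. A "prefusion-specific" antibody cannot do that job, since it may bind both forms.

My expected proportion rests on limited evidence in detergent, so I will rely on my own counts and look for aggregates that could hide postfusion trimers.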